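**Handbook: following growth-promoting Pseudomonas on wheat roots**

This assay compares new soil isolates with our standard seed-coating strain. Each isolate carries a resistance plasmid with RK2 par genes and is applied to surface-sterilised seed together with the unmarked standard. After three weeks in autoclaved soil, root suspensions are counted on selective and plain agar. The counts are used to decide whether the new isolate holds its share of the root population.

1. Culture each marked isolate alone for about 20 unselected generations, plate on plain agar, and test at least 100 colonies for resistance. Some wild rhizobia lose par-stabilised plasmids readily. How often our pseudomonads do is uncertain, so each needs checking.
2. Repeat the test on singly inoculated wheat at three weeks, and record the resistant fraction as r. This is the essential control, because broth may not predict roots. Values near one require no correction.
3. Where loss appears, identify sensitive colonies from mixed pots by genomic fingerprinting. Otherwise they count as the standard, and an equal competitor with half retention appears threefold weaker.
4. If typing is unavailable, divide resistant counts by r and only then subtract from totals. This order approximately repairs both strains' counts.
5. Report [p/(1−p)]/[p₀/(1−p₀)], where p₀ and p are the isolate's corrected shares at sowing and harvest. This allows for unequal starting mixtures.
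6. Retest very unstable isolates with a chromosomal tag validated against the parent. Competing the plasmid-bearing version against its parent would merely confound loss with fitness cost.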